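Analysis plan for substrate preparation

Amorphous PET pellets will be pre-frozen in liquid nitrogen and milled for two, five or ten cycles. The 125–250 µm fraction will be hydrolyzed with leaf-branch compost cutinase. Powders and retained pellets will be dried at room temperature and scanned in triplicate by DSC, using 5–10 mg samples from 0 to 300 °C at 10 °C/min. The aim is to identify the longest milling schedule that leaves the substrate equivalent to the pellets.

The primary outcome will be the change in mobile amorphous fraction (MAF) relative to the pellets. Crystallinity (Xc) is insufficient because grinding can convert MAF into a less degradable rigid amorphous fraction (RAF) without creating crystals.

Only first heatings with calibrated heat capacity will be analyzed. The glass-transition step, ΔCp, will be the gap between baselines extrapolated to the midpoint, in W/g, divided by the heating rate in K/s. Where relaxation or cold-crystallization peaks interfere, we will use the reversing signal of a modulated scan.

We will compute MAF = ΔCp/(0.405 J/(g·K)), Xc = (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and RAF = 1 − Xc − MAF.

A schedule will pass only if Xc lies within three percentage points of the pellets and both amorphous fractions lie within five. These provisional limits will be refined from replicate scatter, since an error of 0.02 J/(g·K) moves MAF five points. We will test them by hydrolyzing pre-frozen and uncooled powders of matching sieve fraction. MAF will not be treated as a ceiling on conversion.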